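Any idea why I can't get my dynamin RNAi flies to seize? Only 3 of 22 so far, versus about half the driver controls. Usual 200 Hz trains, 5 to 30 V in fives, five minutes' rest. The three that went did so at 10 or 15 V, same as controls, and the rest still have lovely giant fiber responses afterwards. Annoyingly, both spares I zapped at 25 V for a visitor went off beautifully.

My best bet is that the voltage ramp itself is protecting them. Your three seizures came early in the series, and the spares presumably got 25 V as their first train. Subthreshold trains can apparently suppress later seizures despite five minutes' rest, more in some genotypes than others. With dynamin reduced, each train may deplete vesicles, though that mechanism is untested. Good giant fiber responses don't exclude this, since single pulses demand much less than a seizure.

To check, randomize fresh siblings of each genotype, about twenty per group to detect a large effect, to:

- A short ramp of 20, 25 and 30 V straight after mounting.
- Your usual ramp up to 30 V.
- The short ramp after 15 minutes mounted, matching the skipped steps.

Keep your usual rests, stop at the first seizure, and compare the fractions seizing by 30 V. With fixed thresholds, each genotype's fraction should match across schedules.

If knockdowns resist only on your usual ramp, prior stimulation is probably responsible. If the waiting group resists too, suspect time on the rig, and check for drying or lamp heat. If even fresh knockdowns resist, baseline susceptibility may really be lower and the two spares were lucky or different, so check their source vial for genotype, age and rearing temperature.

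If it is the ramp, remember that starting at 20 V can't resolve lower thresholds. For those, give each fly one train, use separate groups for each voltage, and compare the fractions seizing, including an RNAi-only control. If flies are scarce, try 15 to 20 minute rests, validated against fresh flies. I wouldn't score the 19 non-responders as having thresholds above 30 V, but keep those data, because activity-dependent protection could be your phenotype.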